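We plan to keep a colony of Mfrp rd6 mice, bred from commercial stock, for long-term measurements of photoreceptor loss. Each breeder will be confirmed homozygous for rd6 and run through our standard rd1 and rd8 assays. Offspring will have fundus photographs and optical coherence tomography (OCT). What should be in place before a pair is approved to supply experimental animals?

1. **Sanger sequence Pde6b exon 13 in every breeder, and keep those reading C/C at c.1678 on the coding strand.** Commercially sourced rd6 colonies can carry rd10 (c.1678C>T), which the rd1 assay misses because rd1 lies in exon 7. Two carriers average one-quarter homozygous pups, which lose the outer nuclear layer by six weeks and exaggerate the effect of MFRP loss.
2. **If a breeder reads C/T or T/T, first try replacing it with a C/C mouse.** Alternatively, outcross and select rd6 homozygotes without rd10. Recheck earlier data, since severity may be inflated.
3. **Do not approve a line from photographs.** The usual white spots also appear in rd10 homozygotes.
4. **If genotyping is unavailable, scan offspring by OCT at four and six weeks.** Severe thinning or detachment is a workable way to find homozygotes. Scans do not identify carriers, so retire both parents of affected pups.
5. **Genotype every import before pairing it.** This keeps the allele out. Once all breeders are rd6 homozygotes free of rd1, rd8 and rd10, maintain the colony normally.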